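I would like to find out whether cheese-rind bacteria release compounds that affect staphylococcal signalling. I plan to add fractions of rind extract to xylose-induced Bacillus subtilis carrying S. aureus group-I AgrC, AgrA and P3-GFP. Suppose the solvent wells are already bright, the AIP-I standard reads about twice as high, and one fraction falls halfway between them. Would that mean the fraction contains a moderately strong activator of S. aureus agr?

Those readings would leave open even the direction of its effect in S. aureus. Pure AIP-III, a native group-I inhibitor, also activates this receiver less strongly than AIP-I does. Whether a rind fraction behaves that way is something to check.

The bright blanks would be unsurprising. At 1% xylose, this receiver has high background, mainly from basal AgrA activity, and AIP-I only about doubles it. Measure your own window with uninduced cells, induced cells, and induced cells given AIP-I. If it is narrow, try reducing xylose first. Verify that known inhibitors suppress the AIP-I response at the level you choose, since lower xylose weakens most of them in B. subtilis carrying the whole agr operon.

The most informative addition is a second set of wells containing each fraction together with AIP-I. Compare these with AIP-I alone, correcting for growth and extract fluorescence. If your fraction now lowers the signal, it may contain a partial agonist or a mixture of activities. Include the silent fractions, because most inhibitors do not activate alone. Then take the hits into an S. aureus reporter before naming any an activator.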